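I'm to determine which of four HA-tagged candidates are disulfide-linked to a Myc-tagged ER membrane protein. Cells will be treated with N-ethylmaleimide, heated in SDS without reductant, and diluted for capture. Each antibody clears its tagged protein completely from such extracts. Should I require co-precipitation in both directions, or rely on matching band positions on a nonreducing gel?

The obvious worry is disulfides forming after lysis, but N-ethylmaleimide blocks the free thiols.

Requiring both directions gives one result a veto, which is dangerous if true partners can fail it. In mild detergent they can, possibly through buried tags or dissociation. Labs differ on that, so for an ordinary complex I'd check native co-migration against untagged cells, reducing the detergent if a band were absent.

But one-way recovery needs a partner to stay behind when its mate is collected. The partners I want are covalently joined, and each capture is complete. Whichever chain I collect, the other must come along.

I'll therefore require reciprocal recovery, with the usual negative controls. It demonstrates a physical link, whereas unrelated proteins can share a gel position by chance.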